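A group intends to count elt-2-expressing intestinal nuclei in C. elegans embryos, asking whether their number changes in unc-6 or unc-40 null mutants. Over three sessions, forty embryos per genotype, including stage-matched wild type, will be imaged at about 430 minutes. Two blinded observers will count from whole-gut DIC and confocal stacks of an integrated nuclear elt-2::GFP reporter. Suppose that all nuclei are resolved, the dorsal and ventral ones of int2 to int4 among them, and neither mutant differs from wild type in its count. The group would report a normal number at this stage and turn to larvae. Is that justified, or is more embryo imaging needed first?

By about 430 minutes, the embryonic intestine normally has its twenty cells, each with one nucleus. That is a small, nearly invariant number, so forty embryos per genotype should readily expose a consistent gain or loss. A rare defect could escape, but one affecting a tenth of embryos would be missed altogether less than twice in a hundred such samples.

Are nuclei equally countable everywhere along the gut? Those in int2 to int4 are the likeliest trouble, because these rings rotate and one nucleus can lie over its partner. If netrin signalling alters that arrangement, overlap could differ between genotypes and distort the comparison. Here, however, the stacks span the whole gut and both dorsal and ventral nuclei are resolved. A change in position would therefore leave the count intact.

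Could embryos of nominally equal age be at different points in development? A delayed mutant might not have finished its last intestinal divisions, but the controls are stage-matched, and delay would tend to create a difference where none was found. Variation among three sessions is similarly unthreatening, since the measurement is a count of resolved objects and does not depend on their exact brightness. Two blinded observers limit the risk of scoring genotypes differently.

Is a fluorescent nucleus the same thing as an intestinal cell? Not in every circumstance, but the question concerns elt-2-expressing nuclei. Integration avoids the mosaic loss of an extrachromosomal array, and DIC gives a view of the gut independent of the reporter.

What about later stages? Many intestinal nuclei divide again around the end of the first larval stage, so a normal embryonic count cannot stand in for a larval one. Nor does it establish normal gut rotation. The proposed statement claims neither, and further embryo counts would not answer those questions.

The conclusion is justified. The group should report a normal number of elt-2-expressing intestinal nuclei at this stage in both mutants and move on to larvae without more embryo imaging.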